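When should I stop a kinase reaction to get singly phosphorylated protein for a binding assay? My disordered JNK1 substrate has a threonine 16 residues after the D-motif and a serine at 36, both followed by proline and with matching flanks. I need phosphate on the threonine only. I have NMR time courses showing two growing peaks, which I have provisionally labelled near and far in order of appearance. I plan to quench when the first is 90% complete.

Assign the peaks with single alanine mutants before choosing a quench time, because your first peak is probably the serine. At 13 to 43 residues downstream, JNK1 responds mainly to acceptor and flanks, with little regard for distance. With matched flanks, serine should beat threonine, so your plan could enrich the wrong species.

If the assay permits, replace the serine with alanine and run to completion. If you only need position 16 modified first, exchange the two acceptors. If both original residues must stay, expect to need purification, as an early quench will not favour the slower site.

For timing, fit each assigned curve to p(t) = 1 − exp(−kt) and calculate r = k_fast/k_slow. The fast site reaches 90% at 2.3/k_fast. For independent sites, the fraction then carrying only that phosphate is 0.9 × 0.1^(1/r), about 28% for r = 2 and 71% for r = 10. Check independence by looking for lags and altered rates in the mutants.

This preference has not held uniformly across labs, so verify site occupancy in your quenched batch before measuring binding.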